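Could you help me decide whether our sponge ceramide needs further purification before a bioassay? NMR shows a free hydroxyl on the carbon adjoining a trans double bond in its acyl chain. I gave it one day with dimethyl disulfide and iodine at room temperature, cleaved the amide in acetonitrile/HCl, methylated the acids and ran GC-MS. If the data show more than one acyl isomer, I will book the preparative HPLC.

Most people would search for bis(methylthio) adducts and count each positional isomer as a separate lipid. Your allylic alcohol should indeed have formed mainly that adduct, but HCl hydrolysis destroys it. Search instead for mono(methylthio) alkenes, 30 above the hydroxy methyl ester's mass. One chain yields two such isomers, so a pair does not justify HPLC. Acetylating first won't help, because the acetate gives mostly the same pair, with tris products minor even after four days. Hydrogenate some intact ceramide, then hydrolyze, acetylate and methylate it. Check its alpha-cleavage ions for multiple oxygen positions before booking.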